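Driving a useful step harder can eventually reduce what it delivers. Yeast can be engineered to destroy a chosen protein when a receptor senses auxin, yet abundant receptor may clear less than a moderate supply, possibly by binding target and destruction machinery separately without connecting them.

Likewise, a short diamine links certain polymer chains into a network, but an excess lowers the temperature at which the material softens. Half-attached molecules probably close into rings, using up sites that should have joined chains.

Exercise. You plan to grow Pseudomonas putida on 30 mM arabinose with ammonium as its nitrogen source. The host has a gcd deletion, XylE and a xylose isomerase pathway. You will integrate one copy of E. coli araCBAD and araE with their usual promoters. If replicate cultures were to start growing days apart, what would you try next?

Solution. Uptake has been reinforced without testing a lower level, so it may lie beyond its optimum, like the receptor and diamine, though for different reasons. Reading the delay as starvation and adding transport could then make matters worse.

Try subtraction first. In similarly equipped P. taiwanensis, araCBAD supports good growth, while even single-copy, natively controlled araE can impair it, probably through overexpression. Laboratories' results conflict, and P. putida needs its own test.

Sequence cassettes from independent late cultures, looking for repeated disabling mutations. Receptor and linker are indispensable, but AraE may not be, so rebuild without it in the unevolved parent and compare lag and rate with the late isolates. Reserve weak, graded transporter expression for the case where araCBAD alone fails.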